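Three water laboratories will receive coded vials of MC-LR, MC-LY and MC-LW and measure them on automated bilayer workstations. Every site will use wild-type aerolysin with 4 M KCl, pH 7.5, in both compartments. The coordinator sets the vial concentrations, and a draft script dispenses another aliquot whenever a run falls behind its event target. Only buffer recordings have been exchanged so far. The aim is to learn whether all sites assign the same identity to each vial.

We will cap final concentrations at 25 nM for MC-LY and MC-LW, use 50 nM for MC-LR, and disable automatic redosing. All sites will apply 160 mV to shorten the hydrophobic congeners' residence. Because aerolysin combines efficient capture with long retention, a lagging run may reflect an occupied pore. Another aliquot would encourage lasting, two-level blockades that obscure identity at every site alike. Lagging runs will therefore trigger trace review. Those with stepped or uncleared events will be repeated after dilution and a voltage check, and those with single-level events returning to baseline will continue.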